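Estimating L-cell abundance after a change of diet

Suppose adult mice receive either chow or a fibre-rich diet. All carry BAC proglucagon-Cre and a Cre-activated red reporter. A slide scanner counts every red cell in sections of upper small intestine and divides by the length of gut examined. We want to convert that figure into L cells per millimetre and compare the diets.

The colour comes from Cre, so it records recombination in a cell or any ancestor, regardless of present hormone content. With this driver, that includes mesenchymal cells appearing in villus cores after birth.

The red count is therefore R = L + E + M, where L is labelled GLP-1-positive cells, E is other labelled epithelium and M is labelled stroma. Checking epithelium alone gives a specificity of L/(L + E). The true value, S = L/R, is lower whenever M exceeds zero.

If G is all GLP-1-positive cells, coverage is C = L/G. Hence G = R × S/C, and a change in M alone could make raw counts mimic a dietary effect on L cells.

To obtain M, stain for GLP-1, vimentin and α-smooth muscle actin, and score the lamina propria in its own right. Count red, hormone-negative, spindle-shaped core cells bearing either mesenchymal marker. Position matters because some L cells express vimentin.

M is patchy and has no established value. Sample many villi by confocal microscopy, and determine S and C for every mouse and region on both diets.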